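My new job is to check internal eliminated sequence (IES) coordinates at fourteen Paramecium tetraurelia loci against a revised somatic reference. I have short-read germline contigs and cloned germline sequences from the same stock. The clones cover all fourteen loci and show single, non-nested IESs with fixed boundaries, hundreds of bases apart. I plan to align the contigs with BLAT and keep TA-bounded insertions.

Is there any reason to go beyond the standard comparison? Across a whole genome there would be. It loses a few percent of IESs, among them close pairs separated by one or a few retained nucleotides, nested elements and ones with alternative ends. For that job I would look for clusters of read-alignment ends without a matching call and work out at which stage they dropped out.

Here, though, the clones already tell me the structure of every locus in scope. Hundreds of bases separate each element from the next, so there are no tandem pairs to lose at any stage. Nor is there anything unknown to discover within these intervals. Simulating pairs or writing code to divide insertions would add nothing.

What remains is bookkeeping. I need to use a consistent convention for which TA is retained, match each call to its clone and confirm that deleting it gives the revised somatic sequence. If a contig stops short, the clone supplies the sequence.

I will run the ordinary alignment and filter and hand over coordinates for the fourteen loci.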